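Observations that pass through one fallible step can all carry its error. Conventional optical coherence tomography of the eye detects only one polarization of light. Collagen changes that polarization, so sound tissue can look torn in every slice and viewing plane. Only imaging that ignores polarization escapes the illusion.

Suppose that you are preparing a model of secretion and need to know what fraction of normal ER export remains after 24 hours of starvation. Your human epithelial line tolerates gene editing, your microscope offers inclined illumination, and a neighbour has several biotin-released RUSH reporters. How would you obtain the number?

Averaging the neighbour's reporters would pool measurements that all start in the same way, and so preserve any bias in that start.

| Eye scan | Export assay |
|---|---|
| Collagen alters polarization | Starvation may alter release |
| Many slices | Many RUSH cargoes |
| False gap | Export underestimated |
| Polarization-independent image | Cargo without a trigger |

The optical cause is established, whereas the release explanation is only a candidate. Still, RUSH can stay delayed at 24 hours when other assays read normal, so it cannot supply a general figure alone.

Measure three things: a RUSH cargo, an FKBP-aggregated cargo released with 50 µM SLF ligand, and ERGIC-53 SNAP-tagged at its native locus. Image the last every few seconds, taking initial intensity slopes of new puncta as a proxy for export. Keep the three starved-to-fed ratios separate, and model a general reduction only if all show one.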